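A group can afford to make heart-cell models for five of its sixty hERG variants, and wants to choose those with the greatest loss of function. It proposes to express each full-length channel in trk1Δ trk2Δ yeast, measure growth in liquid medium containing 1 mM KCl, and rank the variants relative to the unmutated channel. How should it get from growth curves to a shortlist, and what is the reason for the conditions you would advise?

A ranking made straight from those curves would pick five variants on noise. To see why, write each growth rate at potassium concentration K as background plus a contribution from the construct:

r(K) = r_vector(K) + d(K).

Relative rescue is then

S = (r_variant − r_vector) / (r_unmutated − r_vector).

Below 2 mM KCl neither unmutated hERG nor empty vector grows, so the denominator is about zero. At 100 mM both grow about equally, and it vanishes again. At 5 and 10 mM, hERG grows while the vector barely does, making S usable. Neither is a proven optimum. The evidence comes from one strain and labs get different results, so the denominator must be measured locally.

Why hERG needs this much potassium is unresolved. The knockout's strongly negative membrane potential might be responsible, or too little channel may reach the surface. The procedure depends on neither explanation.

1. Pregrow unmutated hERG and vector cells with 100 mM KCl, then wash thoroughly in pure water.
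2. Using your own strain and inducing medium, buffered to pH 6.0, start replicates at an OD450 of 0.05 with 0, 0.1, 1, 2, 5, 10, 15, 20, 25, 30, 35 and 100 mM KCl.
3. Follow growth for four to five days at room temperature, confirming similar health at 100 mM.
4. Choose the largest reproducible denominator with a flat vector curve. Raise potassium if neither grows, and lower it if both do.
5. Test a nonconducting mutant with comparable expression and surface delivery. It must fail to rescue, because d might otherwise reflect uptake by other routes.
6. Check that alleles of known function rank correctly, since rescue alone doesn't guarantee that patient variants can be distinguished.

If these checks pass, run the sixty variants beside all three controls and shortlist the five with reproducibly lowest S. If unmutated hERG never separates from both negative controls, check expression and choose the five with another functional assay.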